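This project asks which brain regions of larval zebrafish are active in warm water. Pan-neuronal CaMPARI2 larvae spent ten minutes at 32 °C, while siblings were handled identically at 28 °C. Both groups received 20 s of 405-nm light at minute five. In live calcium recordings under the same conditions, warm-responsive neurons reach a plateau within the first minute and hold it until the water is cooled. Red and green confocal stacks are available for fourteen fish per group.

Light timing needs special care when CaMPARI2 is used to capture a brief, stimulus-locked burst. Convertibility lags such a burst, so a pulse starting about 500-750 ms after the stimulus tends to label better than an earlier one. Experience with that lag is mixed across labs, and anyone mapping brief events should pilot several onsets. Here, however, calcium has been at a plateau for about four minutes when the lamp comes on, and it stays there throughout the exposure. A subsecond lag makes no difference. We will analyze the existing stacks in the standard way.

1. We will confirm from the records that irradiance, time before imaging and microscope settings matched between groups. Stacks with movement or detector saturation will be excluded with group labels hidden.
2. We will register each green stack to a reference atlas, apply the same transformation to the red stack, and inspect the alignment.
3. We will check green expression in each region. Regions with too little indicator will be reported as unmeasured, since a lack of red there says nothing about activity.
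4. After subtracting background from each channel, we will calculate R, the red/green ratio, for each region in each fish.
5. We will express enrichment as log2(R / median control R), using the same region in the 28 °C siblings. These controls share the handling and the visible violet exposure.
6. We will compare groups region by region with Welch's t-test on the log values, treating the fish as the unit of replication. The Benjamini-Hochberg procedure will control the false discovery rate at 5%.
7. We will report individual values, effect sizes and confidence intervals, and check that regions responding in the live recordings are enriched.

Enriched regions will be interpreted as more active during sustained warmth, whether through temperature sensing or accompanying changes in swimming.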